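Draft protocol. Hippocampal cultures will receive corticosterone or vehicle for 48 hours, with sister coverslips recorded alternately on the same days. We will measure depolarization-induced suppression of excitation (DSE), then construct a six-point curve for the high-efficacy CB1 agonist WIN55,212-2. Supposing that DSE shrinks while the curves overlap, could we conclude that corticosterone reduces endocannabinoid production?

Comments. Batch variation is the obvious worry, but alternating sister coverslips deals with it.

My concern is that a component gets acquitted by a single, undemanding test. When part of a system can deliver the whole response, much of it can fail unnoticed. A mouse brain region can support normal behaviour although many of its neurons have lost a receptor, possibly because the others suffice.

WIN probably needs only a small share of CB1 receptors, so you could blame production for a fault in reception. A full curve is no guarantee, as even WIN's EC50 can be preserved when CB1 impairment almost eliminates DSE. Spare receptors alone don't explain that, and not every laboratory finds it. Check it here before assigning the site:

1. Apply 2-AG at 0.1–10 µM to both groups, bypassing its synthesis, and extend the range until both curves plateau.
2. Test the partial agonist THC at 0.01–1 µM, stimulating at 0.1 Hz.
3. If 2-AG is weaker, repeat a submaximal concentration with 1 µM JZL184 to block breakdown. A persisting deficit argues against faster degradation.
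4. Read weaker 2-AG and THC responses as reduced CB1 function. Favour a supply defect only if all three agonists act normally.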